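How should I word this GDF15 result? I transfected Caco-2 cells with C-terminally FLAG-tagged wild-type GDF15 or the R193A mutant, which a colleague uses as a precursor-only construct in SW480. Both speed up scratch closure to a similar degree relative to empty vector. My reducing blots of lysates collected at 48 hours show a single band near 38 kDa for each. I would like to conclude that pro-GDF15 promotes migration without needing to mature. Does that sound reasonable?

You cannot conclude that yet, because R193A still yields mature-sized GDF15 in Caco-2, even though it works in SW480. Mature protein could explain both scratch results. Your lysates cannot settle this, since even wild type looks uncut there.

Collect conditioned medium from both lines, each carrying empty vector, wild type or R193A. Run reducing FLAG blots and quantify precursor at about 35–40 kDa and mature protein at about 12–15 kDa, allowing for the tag. Compare mature/(mature + precursor) between constructs within each line. Precursor held in the matrix can push this value upward.

Then search the entire protein for two arginines separated by two residues. You will find such a motif at 209–212, inside the mature domain. A cut there removes only 16 more residues, so the band would look normal. This explanation is untested. You could check it by identifying the product's N-terminus or making a double mutant and confirming its secretion. Separate convertase and metalloproteinase inhibitor treatments would help narrow down the enzyme.

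Unless mature protein is negligible, change the line or construct before crediting the precursor.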